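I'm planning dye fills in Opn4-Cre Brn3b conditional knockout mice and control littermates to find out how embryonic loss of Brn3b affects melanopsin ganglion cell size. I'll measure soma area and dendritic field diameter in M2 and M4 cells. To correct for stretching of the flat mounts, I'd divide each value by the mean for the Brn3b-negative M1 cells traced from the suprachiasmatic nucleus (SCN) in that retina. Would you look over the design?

Change the denominator, because those M1 cells also develop smaller somas and arbors in this knockout. Dividing one shrinking measurement by another will understate the M2 and M4 effects, and it discards the M1 phenotype entirely.

The cells are called negative because they survive Brn3b-driven ablation. They may express too little Brn3b to trigger killing yet enough to influence growth, although that explanation is unproven.

Keep your SCN tracing and use it to define a third experimental group. Record each filled cell's quadrant and distance from the optic disc, and sample the same positions in both genotypes. To limit mounting differences, fix and mount littermate retinas side by side under identical conditions.

Count melanopsin-labeled cells in matched fields as well. Expect their number to hold steady while all three subtypes get smaller. If you can record wheel running first, score amplitude, light-phase activity and onsets, since knockout males entrain at 100 lux but do so less well.

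For the main figure, report M1, M2 and M4 sizes in absolute units, each against the same subtype in control littermates.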